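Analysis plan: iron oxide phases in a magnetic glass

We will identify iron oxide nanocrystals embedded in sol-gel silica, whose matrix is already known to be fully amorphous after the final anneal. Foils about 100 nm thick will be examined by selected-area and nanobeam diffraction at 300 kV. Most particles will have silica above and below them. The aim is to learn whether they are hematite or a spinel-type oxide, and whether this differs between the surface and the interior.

A hasty assignment could name the wrong oxide by relying on one spacing, since hematite and the spinel-type oxides both have a strong reflection near 2.5 Å. We will therefore match several spacings and their angles.

The host needs no special treatment. Around inclusions in crystalline quartz, as in chert, host reflections and double diffraction can be misassigned, and it can be worth fading the quartz spots with the beam before indexing. Our silica is already amorphous. It supplies a diffuse halo and no sharp spots, so a preliminary exposure would remove nothing and could alter the particles.

The work will proceed as follows.

1. We will calibrate the camera constant against a polycrystalline standard under the working lens conditions.

2. We will select fields at regular intervals in foils from the surface and the interior, making adjustments on neighbouring areas to limit dose.

3. We will record a low-dose selected-area pattern from each field, followed by nanobeam patterns from particles that do not overlap one another. A particle-free patch will supply the glass background.

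4. We will convert spot distances to spacings using d = K/R, where K is the camera constant and R is the distance from the central beam. Each assignment must fit at least two non-collinear reflections and the angle between them. Ambiguous particles will be recorded at a second orientation.

5. We will confirm iron by X-ray spectroscopy after diffraction, expecting silicon and additional oxygen from the surrounding glass.

6. We will report hematite, spinel-type, other and unresolved particles for each region. Magnetite and maghemite will share the spinel category because routine patterns separate them poorly.

The first well-oriented low-dose pattern from each particle will be the one indexed.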